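A green neuron in the cortex of a GAD65-EGFP mouse can be taken for an inhibitory cell. Move to the basolateral amygdala, and many green neurons appear to be excitatory. Nobody knows why. If you stain only for inhibitory subtypes, the intruders simply pass as unclassified members of the family.

Now take CD14, used in blood to recognise monocytes and remove them from a T cell count. In human liver, some genuine T cells display it as well, and the same step throws them away. Whether we use a marker to keep cells or discard them, its specificity depends on which other cells are present.

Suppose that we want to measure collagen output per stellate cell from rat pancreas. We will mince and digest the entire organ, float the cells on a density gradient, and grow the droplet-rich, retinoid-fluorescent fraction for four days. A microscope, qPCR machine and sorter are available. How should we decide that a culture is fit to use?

So far, buoyancy and a glow are our only evidence of identity. Retinoid fluorescence corresponds to the green reporter, and we must ask what corresponds to the excitatory neurons. In mice, it is mesothelium, the sheet covering the pancreas. It can supply roughly a third of a preparation that passes retinoid, droplet, FABP4, EPCAM and CD45 checks. Rats have that sheet too, so we should suspect, without yet knowing, that we would overcount stellate cells and report a blended collagen output.

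On day four, assay the mesothelial genes Msln and Upk1b against the fibroblast gene Dpt. Count GPM6A-positive cells among all nuclei, after confirming on rat sections that the antibody stains the surface layer. In mice, the remedy is to add SCA1 selection to a retinoid-positive, F4/80-negative sort, but we cannot assume that gate works in rats. If mesothelium is appreciable, validate a rat fibroblast surface marker, sort with it, and require a steep fall in Msln and Upk1b with Dpt preserved.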